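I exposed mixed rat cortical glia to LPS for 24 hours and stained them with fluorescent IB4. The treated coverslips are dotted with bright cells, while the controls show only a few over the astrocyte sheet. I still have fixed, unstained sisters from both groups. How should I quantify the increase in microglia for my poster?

Stain those sisters for Iba1 before claiming an increase. IB4 can miss ramified microglia against astrocytes, so your controls may hold many uncounted cells that LPS would simply make round and visible.

In at least ten random fields per culture, chosen without viewing IB4, count all nuclei within Iba1-positive bodies and divide by area. Report round, IB4-bright cells separately as a fraction of that total.

Support for this undercount is qualitative. Check yours by scoring a double-stained control with lectin alone, then seeing how many more cells Iba1 reveals.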